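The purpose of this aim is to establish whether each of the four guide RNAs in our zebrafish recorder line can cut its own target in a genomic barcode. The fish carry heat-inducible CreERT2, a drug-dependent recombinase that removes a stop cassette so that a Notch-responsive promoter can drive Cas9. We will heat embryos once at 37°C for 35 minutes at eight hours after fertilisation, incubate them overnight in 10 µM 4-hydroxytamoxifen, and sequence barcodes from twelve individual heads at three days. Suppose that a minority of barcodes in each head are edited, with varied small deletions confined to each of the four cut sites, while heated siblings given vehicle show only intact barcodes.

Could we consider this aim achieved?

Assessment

The claim is only that each guide can cut its target, so what matters is whether anything else could plausibly leave these deletions. Does it matter that most barcodes are intact? Editing requires heat induction, drug-driven recombination and then Notch activity in the same cell or its descendants. Only some cells in a head will meet all those conditions, and precise repair hides some cuts. A minority of edited barcodes is therefore unsurprising.

What happens between the heat pulse and day three? The stop cassette stays excised, so Cas9 can return whenever Notch is active, while edited cells keep dividing. One early deletion could become many reads, which would distort a ranking of guide efficiency. But division only copies an existing deletion. Varied deletions at each site, recovered across separate heads, require multiple independent events, and their timing does not affect whether cutting occurred.

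Could one active guide make its neighbours look active? Repair can remove sequence beyond a break, and two simultaneous cuts can delete everything between them, including a target that was never cut. That would worry me if the evidence consisted of long deletions spanning several sites. Here the deletions are small and confined to each of the four cut sites, which is what local cleavage followed by end joining produces. Any large deletions missed by amplification would only mean that editing was underestimated.

Could the changes come from amplification errors, inherited variants or an unstable barcode? Those should also appear in the heated siblings given vehicle, which share the genetic background and have only intact barcodes. That comparison also argues against heat damage or appreciable leaky editing, and tamoxifen has no plausible way to place deletions at four chosen positions by itself.

Yes, I would consider the aim achieved, with high confidence. Induction-dependent, varied deletions at every expected position show that each of the four guides can direct cutting of its genomic target, and the work can go ahead as planned.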